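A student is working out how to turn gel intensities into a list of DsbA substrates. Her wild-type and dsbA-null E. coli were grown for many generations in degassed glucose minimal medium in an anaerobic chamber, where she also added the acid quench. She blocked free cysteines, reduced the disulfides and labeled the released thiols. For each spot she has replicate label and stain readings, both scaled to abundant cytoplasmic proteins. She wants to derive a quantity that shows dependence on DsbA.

Divide each spot's label-to-stain ratio in the wild type by that in the mutant. Label is proportional to amount times oxidized fraction, and stain to amount, so the quotient equals wild-type oxidized fraction over mutant oxidized fraction.

For a stable protein, that fraction is roughly T/(T + t), where T is doubling time and t is oxidation half-time. In aerated cultures, background oxidation can keep t short without DsbA, hiding substrates and calling for filled, sealed tubes. Her cells grew and were quenched without oxygen, so she can proceed, taking reproducible quotients of at least 1.5 as candidates.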